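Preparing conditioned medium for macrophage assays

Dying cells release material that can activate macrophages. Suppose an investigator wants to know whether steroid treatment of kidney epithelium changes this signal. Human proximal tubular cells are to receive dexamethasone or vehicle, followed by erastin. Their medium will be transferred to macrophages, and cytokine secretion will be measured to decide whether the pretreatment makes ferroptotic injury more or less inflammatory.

Which donor culture contains more dead cells can depend on when the medium is collected. In at least one human proximal tubular line, dexamethasone pretreatment gives more death than vehicle after 16 h of erastin, but less after 24 h. A single collection captures only one of these states. The early excess therefore cannot be projected forward, and neither can a cytokine result that depends on it. Establish the pattern in the donor cells as follows.

First, seed all donor wells from one suspension, with separate wells for each collection. Give 1 µM dexamethasone or matched vehicle for 16 h, then 5 µM erastin. Include wells without erastin. Add 1 µM ferrostatin-1 to one further set and 50 µM deferoxamine to another, since both should rescue the cells before the injury is called ferroptotic.

Second, collect medium when killing begins and when it is extensive in the vehicle group, starting with 16 h and 24 h. Assay an aliquot for LDH and express it as a percentage of the total after lysis.

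Third, compare steroid with vehicle within each collection, across three independent platings. If the ranking reverses, treat the collections as distinct conditions. If it holds, add one collection, earlier when only protection appeared and later otherwise, and describe the interval covered.

Fourth, clear each medium of cells and apply it to macrophages for a fixed period. Dexamethasone itself suppresses many macrophage cytokines, so include cell-free medium carrying the same drugs as a control for carryover.

Finally, set each cytokine value beside the donor death measured in that same medium. Combining early and late media would blend cultures in which the steroid may have had opposite effects. The investigator should therefore keep the collections apart and state a separate conclusion about inflammation for each.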